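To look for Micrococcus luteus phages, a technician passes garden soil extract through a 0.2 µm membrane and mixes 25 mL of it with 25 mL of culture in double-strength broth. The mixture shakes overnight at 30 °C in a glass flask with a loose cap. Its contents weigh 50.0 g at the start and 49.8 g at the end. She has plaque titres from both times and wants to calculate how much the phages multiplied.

The number of free infectious phages at either time is titre, C, multiplied by volume, V. Net amplification is therefore

A = (final C × final V) / (initial C × initial V).

The loose cover would be a concern if the cultures were in small membrane-bottom wells resting on the soil extract. Such wells lose liquid that the reservoir does not reliably replace, which reduces phage yield, so they need adhesive PCR film.

Here the membrane was used only beforehand, and the phages were mixed straight into a large culture. Nothing drains through a glass floor, and the weights show that evaporation was negligible. Because density barely changes, the volume ratio is 49.8 / 50.0, or 0.996. That correction is much smaller than ordinary plaque-counting error, leaving

A ≈ final C / initial C.

She can calculate each titre as plaques / (volume plated in mL × dilution), writing a thousandfold dilution as 10^-3, and take the usual ratio. Provided both plates have countable plaques, a value well above one shows multiplication. The loose cap can stay for future flasks.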